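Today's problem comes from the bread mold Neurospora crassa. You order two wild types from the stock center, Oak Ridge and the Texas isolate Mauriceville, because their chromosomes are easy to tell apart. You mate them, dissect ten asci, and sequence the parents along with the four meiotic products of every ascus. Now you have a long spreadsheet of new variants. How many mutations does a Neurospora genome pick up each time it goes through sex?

Before you average, ask whose DNA changed. Most of those variants come from repeat-induced point mutation, or RIP, which happens while the parental nuclei are still separate. Mauriceville, despite its wild-type label, is a rid mutant that barely does it, and its mate doesn't make up the loss. Expect a few mutations on one side and a hundred or more on the other. Their average describes neither parent.

So check both rid sequences and keep two columns. Enter each 2:2 mutation once, under the parent whose markers surround it, and set 3:1 cases aside. Within duplicates, their 400 bp flanks, and the remaining sequence, divide by your recovery of simulated mutations. Total each column and divide by ten.

Next, look in each for RIP's fingerprint, clustered C-to-T or G-to-A changes concentrated in duplicates. Report the proficient column's rate in full and the deficient one separately. You may average only when both pass.

The evidence on Mauriceville is slim, so watch for leftover activity. And repeat with other proficient strains before you say "typical," because they differ a lot.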